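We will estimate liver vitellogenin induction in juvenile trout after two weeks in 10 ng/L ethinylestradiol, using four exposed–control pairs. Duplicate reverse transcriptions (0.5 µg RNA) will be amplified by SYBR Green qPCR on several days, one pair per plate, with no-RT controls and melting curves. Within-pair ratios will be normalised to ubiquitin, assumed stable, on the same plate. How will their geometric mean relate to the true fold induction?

Let's start with what cancels. Each pair shares a plate, so day-to-day threshold and reagent shifts largely divide out. Ubiquitin corrects RNA input and shared reverse transcription differences, and at equal input we can check its Ct for a treatment shift.

What still differs is vitellogenin abundance, probably by hundreds-fold or more. The two samples cross threshold many cycles apart, so an efficiency error compounds. If we assume doubling but actually get 1.9-fold per cycle, a ten-cycle gap reads as 1,024 instead of about 610. That affects the precise number but leaves the scale intact, and a dilution series spanning both samples lets us correct it.

We should also ask whether the control signal is real. If primer dimers or genomic DNA supplied half of it, we would halve the apparent induction. However, juvenile liver usually has measurable basal transcript, and our melting curves and no-RT controls should reveal such interference.

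So we expect the geometric mean to approximate the true typical fold induction, with no built-in bias from using separate plates. We should use measured efficiencies, average the log ratios and back-transform their interval, which will probably be wide because control baselines vary. Any control below quantification gives only a lower bound for its pair.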